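When does a measurement include too much? A supernatant supposed to contain only free cytosolic protein can also hold small transport vesicles. Their sealed cargo is scored as having escaped into the cytosol, unless ultracentrifugation takes them out.

An image supposed to show attached biofilm can also contain bacteria that simply sank. Without a brisk rinse, a strain that barely sticks appears to colonise. Both totals absorb material from next door.

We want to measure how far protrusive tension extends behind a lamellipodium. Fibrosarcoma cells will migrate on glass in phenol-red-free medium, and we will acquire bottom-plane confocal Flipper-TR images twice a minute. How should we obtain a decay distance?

The profile begins where two surfaces converge, and unresolved surfaces pool their signals.

- Adhered membrane matches the cytosol or biofilm.
- Upward-curving free membrane probably matches the vesicles or sunken bacteria.
- A steep edge peak matches the inflated total, and fitting it would make tension seem too local.

This extra signal cannot be rinsed off. On glass, free membrane reads about 0.25 ns longer than adhered membrane, and a 1–2 µm rim persists without actin dynamics. Protrusion's decay is roughly linear and spans about 10 µm. Profile at least that far, subtract shape-matched cells arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632, and measure where the remaining slope levels off. Lacking that control, omit the outer 2 µm from fits.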